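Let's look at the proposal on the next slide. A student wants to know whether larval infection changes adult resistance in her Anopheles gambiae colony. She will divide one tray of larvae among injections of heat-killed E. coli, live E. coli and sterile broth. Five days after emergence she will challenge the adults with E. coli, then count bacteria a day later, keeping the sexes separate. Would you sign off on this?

Remember when heated bacteria mislead us: when they are the only stand-in for infection. In this mosquito they leave adult loads almost untouched, although live E. coli takes off something like 60–80%. Someone using only dead cells could miss the whole effect. Now look at her groups. She has live E. coli, with broth beside it, and her conclusion about infection will rest on that pair. The heated group simply tells her whether dead cells do the same thing in her colony. So yes, I would sign, and tell her to start injecting.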